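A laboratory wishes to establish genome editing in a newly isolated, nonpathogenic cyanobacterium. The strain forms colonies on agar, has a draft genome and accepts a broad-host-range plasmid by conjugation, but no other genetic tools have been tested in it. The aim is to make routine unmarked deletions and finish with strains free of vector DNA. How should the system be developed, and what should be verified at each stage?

I would use Cas12a on the plasmid backbone that already conjugates, with a counterselectable marker for curing. Cas12a is often better tolerated than Cas9 in cyanobacteria.

First, confirm that the culture is axenic, determine antibiotic sensitivities and check the genome for restriction systems, which may require methylating constructs in the donor. Test several promoter and theophylline riboswitch pairs with a reporter, seeking both low leak and high induced output. Ptrc with riboswitch B suits Cas9 in Synechocystis, but may not transfer. Also establish plasmid loss now, comparing antibiotic-free passage with sacB counterselection on 5% sucrose, provided the wild type tolerates it. Inducible mazF toxin is an alternative.

Next, conjugate empty vector, nuclease alone and nuclease with a targeting guide. All should give plentiful colonies uninduced, and only the last should sharply reduce colony numbers on induction. If nuclease alone does so, lower its expression cautiously, since too little will leave chromosome copies uncut.

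Then add roughly 1 kb homology arms and try two or three guides against a visible target such as nblA, whose deletion impairs bleaching during nitrogen starvation. Because cyanobacteria are often polyploid, restreak under selection with inducer until both flanking and internal PCRs show no wild-type allele.

Finally, cure the plasmid, confirming antibiotic sensitivity and negative PCRs for several vector regions. Recheck segregation, sequence the genome alongside the parent to exclude integrated vector and secondary mutations, and freeze independent clones.

If the nuclease remains toxic, use a suicide vector with integration followed by counterselection, which is slower but needs only homologous recombination.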